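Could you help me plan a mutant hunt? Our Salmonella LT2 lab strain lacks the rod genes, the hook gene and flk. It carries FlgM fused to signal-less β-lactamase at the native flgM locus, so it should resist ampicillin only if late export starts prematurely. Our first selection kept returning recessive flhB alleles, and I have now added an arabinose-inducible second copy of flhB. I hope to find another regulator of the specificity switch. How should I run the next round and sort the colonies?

Plan around two classes, neither of which is a new regulator. With flhB covered, about half your survivors may be secY (prl) mutants, whose Sec channel exports the unchanged reporter without a signal peptide. Sequencing the fusion or flagellar genes will miss them. The flagellar survivors may have partly defective export pores, encoded by fliP, fliQ and fliR.

1. Grow at least ten independent cultures and plate about a billion cells from each, since mutants may be as rare as one per billion. Keep arabinose present throughout. Start with bile-salt agar containing 15 µg/mL ampicillin, calibrated against your parent. Replica-plate to remove background, and keep both large and small colonies.

2. Delete fliP in every isolate. This is the test that matters most, because resistance that persists is not flagellar. In those isolates, sequence secY and check for deletions joining the upstream flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR also sorts isolates quickly.

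3. Return to the original isolates whose resistance needed fliP. Delete fliK in one derivative and restore flk in another. Either change should stop late export in a pore mutant, whereas mutants lacking FlhB's cleaved domain do not need FliK. Sequence fliQ first, then fliP and fliR.

4. Measure ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in a rodless background. Most pore mutants export these early substrates poorly, but a normal value does not exclude one.

5. If an allele recurs in independent cultures, test whether it is recessive. If so, supply that wild-type gene too and select again.

Do not read FliK dependence as evidence that something was built for FliK to measure. A faulty pore probably slows FliK enough for it to act on FlhB, although that slowing is inferred. The expected proportions also rest on limited evidence, so let step 2 establish yours.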